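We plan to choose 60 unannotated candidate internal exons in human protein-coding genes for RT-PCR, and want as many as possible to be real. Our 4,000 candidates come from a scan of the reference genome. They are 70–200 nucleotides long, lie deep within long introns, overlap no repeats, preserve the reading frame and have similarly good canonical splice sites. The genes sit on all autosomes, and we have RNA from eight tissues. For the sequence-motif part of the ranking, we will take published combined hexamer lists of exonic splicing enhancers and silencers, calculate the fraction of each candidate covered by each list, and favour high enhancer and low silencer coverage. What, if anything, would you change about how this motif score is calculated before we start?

Your candidates are already matched for splice-site quality and reading frame, and repeats are excluded, so the motif score will do much of the sorting. Favouring enhancer-rich, silencer-poor sequence is the standard choice, and it points in the right biological direction.

Imagine, though, that the top sixty mostly failed to amplify as spliced products. Length bias would be an unlikely cause, since you use fractions and the size range is modest. Overlapping hexamers are not counted twice when you measure coverage. Tissue-specific inclusion could cost you some real exons, but eight tissues give reasonable breadth, and changing the motif arithmetic would not recover the rest.

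A more convincing cause is regional base composition. Combined lists contain many hexamers, so much of any sequence is covered by chance. Enhancer lists tend to favour purine-rich and relatively GC-rich words, while many silencers are T-rich. Your candidates come from across the autosomes, where background composition varies widely, so an ordinary piece of intron could score well simply because its whole neighbourhood does. Meanwhile, a real exon standing out sharply from an AT-rich intron could rank lower.

That seems likely enough to act on. Most candidates from a genome scan are probably not exons, and taking the top 1.5 percent gives a systematic bias plenty of room to fill your list. The splicing machinery also has to distinguish an exon from its surroundings, which makes local contrast relevant.

I would keep the lists but score each candidate against its own intron. Calculate enhancer and silencer coverage over roughly 500 nucleotides on each side, omitting repeats and the splice-site regions, including the branch point and polypyrimidine tract. Subtract those backgrounds from the candidate's values, then rank by enhancer excess plus silencer depletion. Before ordering primers, check that the top sixty do not cluster at an extreme of flanking GC content. I am fairly confident this reduces bias, and moderately confident it will raise your yield.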